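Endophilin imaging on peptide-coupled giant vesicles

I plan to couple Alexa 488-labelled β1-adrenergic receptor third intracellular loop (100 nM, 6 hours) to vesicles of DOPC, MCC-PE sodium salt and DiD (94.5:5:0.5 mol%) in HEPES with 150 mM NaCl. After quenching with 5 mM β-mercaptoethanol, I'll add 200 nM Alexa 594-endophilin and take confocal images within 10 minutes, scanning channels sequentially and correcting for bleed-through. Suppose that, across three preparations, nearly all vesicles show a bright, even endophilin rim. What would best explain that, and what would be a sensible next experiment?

Endophilin has two plausible routes to this membrane. Its SH3 domain binds the proline-rich third intracellular loop of the β1-adrenergic receptor, and its N-BAR domain binds anionic lipid. The second deserves consideration because MCC-PE carries a negative charge, which remains after coupling or quenching.

To explain the result, that charge would have to produce a bright rim unaided. Strong N-BAR binding generally needs a much larger anionic fraction or highly charged phosphoinositides, and is helped by curvature. These vesicles have only 5 mol% of a singly charged lipid in DOPC, are essentially flat on the protein's scale, and sit in 150 mM NaCl, which screens charge within about a nanometre. At 200 nM endophilin, lipid binding alone should be weak. The coupled loop is also basic and would offset some of the charge. The anchor may help retain protein once recruited, but is unlikely to be the main cause.

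Direct attachment of endophilin cysteines to leftover maleimide is also unlikely, since 5 mM β-mercaptoethanol consumes those groups rapidly and exceeds the protein 25,000-fold. Sequential scanning and bleed-through correction make it improbable that a bright rim comes from the other dyes.

The best explanation is therefore recruitment of endophilin by the coupled loop, most likely through its SH3 domain. Although individual SH3 contacts are weak, a dimeric protein can bind a peptide-coated surface well at this concentration, and an even rim fits a loop dispersed in a fluid bilayer. A sensible next experiment is to compare these vesicles with the same lipid batch mock-coupled without peptide and quenched identically, using the same imaging settings. Those should show little or no rim. Testing endophilin lacking its SH3 domain, or a proline-mutated loop at matched Alexa 488 density, would then identify the interaction, with both expected to reduce recruitment sharply.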